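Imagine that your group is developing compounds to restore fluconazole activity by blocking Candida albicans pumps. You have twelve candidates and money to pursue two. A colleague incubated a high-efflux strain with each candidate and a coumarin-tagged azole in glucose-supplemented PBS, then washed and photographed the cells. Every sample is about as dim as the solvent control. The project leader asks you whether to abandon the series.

Before you decide, ask what a perfect inhibitor would have looked like. It would make these cells resemble a susceptible strain, and in that buffer, susceptible cells can be dark too. Conditions that work for rhodamine 6G do not carry over to this probe, so these pictures cannot reject anything.

Repeat the screen in YPAD. Dilute overnight cultures fiftyfold, shake them for two hours at 30 °C, and add candidates with 1 µM probe for two more. Bring out the PBS only to wash and mount. Include a susceptible strain, and require it to glow. The need for growth is still an inference, so check that strain in buffer too.

Now, could you also pick a false winner? Yes, because the tagged azole remains a drug, and given time it promotes its own entry, probably through damaged membranes. Use a pilot time course to read before that acceleration.

Then rank candidates by cell intensity minus background across independent repeats. Fund those that also slow rhodamine efflux and lower fluconazole's minimum inhibitory concentration.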